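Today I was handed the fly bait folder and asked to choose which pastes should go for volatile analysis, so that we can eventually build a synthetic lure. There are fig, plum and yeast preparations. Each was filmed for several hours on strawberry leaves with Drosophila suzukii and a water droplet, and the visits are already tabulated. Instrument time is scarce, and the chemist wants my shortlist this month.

Most people would start by sending whichever pastes beat water most clearly. But what would I be asking the chemist to find? Flies can gather and linger on plain agar far more than on water, sometimes about as much as on food. We could spend months seeking a special compound to explain a response that an ordinary gel also gets.

I need each paste directly opposite agar first. I will try 1–2% in water without additives, match the bait volume, and check that the drops hold their shape throughout filming. Sides will be random, with drinking water elsewhere. I also need agar opposite water, since the evidence is limited and our strain may differ.

I will keep the pairings separate and estimate paste-to-agar ratios for visits and contact time, with confidence intervals across arenas. Pastes that draw more visits than agar can then compete head to head for the shortlist. The rest stay unproven. Even a winner may not act through smell, so I will request an odour test before we develop a lure.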